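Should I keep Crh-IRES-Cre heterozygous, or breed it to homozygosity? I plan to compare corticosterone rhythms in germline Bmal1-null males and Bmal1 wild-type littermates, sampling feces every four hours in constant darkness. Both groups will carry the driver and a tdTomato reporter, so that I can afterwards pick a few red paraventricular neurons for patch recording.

Light masking a clock defect is the usual worry, but you are sampling in darkness. More relevant is whether you rely on a tool acting in every cell, since those it misses can conceal an effect. In cultures given several plasmids, for instance, many marker-positive cells fail to express the full set, for unknown reasons.

With floxed Bmal1, one Crh-IRES-Cre copy can leave protein and hormone rhythms intact, presumably through incomplete recombination. That experiment calls for two copies and homozygous Cre-only controls, with staining to check, as reports conflict.

Your deletion, however, is inherited by every cell and needs no recombination. A neuron that Cre misses merely stays unlabelled. Keep Cre heterozygous in both groups, genotype as usual, and patch the red cells.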